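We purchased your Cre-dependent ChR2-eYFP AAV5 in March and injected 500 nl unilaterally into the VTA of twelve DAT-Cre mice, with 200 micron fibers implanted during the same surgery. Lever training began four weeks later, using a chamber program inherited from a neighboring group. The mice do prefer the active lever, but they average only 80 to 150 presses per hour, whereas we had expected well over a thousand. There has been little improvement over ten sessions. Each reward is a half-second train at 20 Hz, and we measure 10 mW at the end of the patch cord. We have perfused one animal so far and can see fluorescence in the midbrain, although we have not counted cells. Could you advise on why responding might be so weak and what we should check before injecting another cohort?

The likeliest causes are a timeout in the inherited program or too few dopamine neurons being activated, through fiber misplacement or weak expression. The lever preference suggests stimulation is working, so check the program first because that takes minutes. A 20 to 30 second timeout would cap rewards at 120 to 180 per hour. Even three seconds, or a high press requirement, can suppress responding in mice, as each train may invigorate pressing only briefly. This varies between labs, so compare your current settings with one press per reward and the lever re-armed as soon as the train ends. Confirm that all presses are counted.

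Next, verify the pulses with a photodiode, aiming for 5 to 10 ms at about 473 nm. Measure power through a spare implant, since coupling losses reduce your 10 mW, and aim for 10 to 15 mW at the tip with the light on continuously.

Ten pulses is also a modest reward. Try one-second trains at 30 to 40 Hz with 5 ms pulses for three sessions. A sharp rise would mean this cohort is usable.

Meanwhile, stain the perfused brain for TH and eYFP. Midbrain fluorescence alone does not establish targeting, so look for expression in most TH-positive cells beneath the fiber, with the tip within about 0.5 mm above them. Misplacement calls for new coordinates. If expression is sparse despite good targeting, check two more poor responders, confirm genotypes, and send us the lot number, dilution, storage history and images before injecting again.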